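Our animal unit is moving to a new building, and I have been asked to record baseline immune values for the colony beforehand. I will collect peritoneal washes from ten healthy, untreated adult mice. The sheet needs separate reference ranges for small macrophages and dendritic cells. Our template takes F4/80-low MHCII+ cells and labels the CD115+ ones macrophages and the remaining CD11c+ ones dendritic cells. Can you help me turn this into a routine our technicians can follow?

Change one branch of the template first. Its CD115+ CD11c+ cells are partly macrophages and partly apparent dendritic cells, so your macrophage range would run high and your dendritic cell range low. RELMα distinguishes them better than CD64 or CD206.

1. Do the surface stain cold, including Ly6C, then fix, permeabilize and add anti-RELMα.
2. Draw the threshold from a tube processed identically without that antibody.
3. Within your existing parent gate, log CD115+ CD11c− cells as macrophages and CD115− CD11c+ cells as dendritic cells.
4. Add RELMα+ double positives to the macrophage total and RELMα− double positives to the dendritic cell total, treating any of the latter with Ly6C as probably monocyte-derived.

Have technicians do this for every mouse, without substituting a colony average. If the stain is indistinct, they should record both extremes, with all double positives in one lineage and then the other.

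The supporting evidence is slim and covers resting animals only. Should the move bring inflammation or a type 2 response, revalidate through CCR2 or Flt3L dependence before comparing ranges.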